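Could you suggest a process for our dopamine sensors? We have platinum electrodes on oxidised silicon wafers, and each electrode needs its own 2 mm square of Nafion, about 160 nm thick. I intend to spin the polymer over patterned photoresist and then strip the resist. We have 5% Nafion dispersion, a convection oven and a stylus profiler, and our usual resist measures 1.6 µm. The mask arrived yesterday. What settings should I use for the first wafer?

Change the resist before anything else. Start with 15–20 µm, roughly a hundred times your finished film.

Your usual resist seems to offer a tenfold margin, but Nafion arrives as a liquid. Estimate its depth as follows:

Wet thickness = dry thickness ÷ solids volume fraction.

The mixture below contains about 0.3% solids by volume, so 160 nm corresponds to around 50 µm of liquid. A 1.6 µm step would stay submerged until late in drying, encouraging a continuous sheet that tears or pulls pads away during stripping. The likely advantage of a tall wall is that it emerges while the dispersion can still flow, leaving each pad isolated in its well.

Run a coupon carrying your smallest pads first.

1. Pattern the openings in 15–20 µm of AZ 4620 or a similar thick resist.
2. Mix one part 5% Nafion with five parts isopropanol, giving about 0.83%. Alcohol can attack resist, but this mixture has worked with thick layers.
3. Spin at 750–1000 rpm for 3–10 seconds.
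4. Cure in the convection oven at 120 °C for 20 minutes to promote bonding. Expect roughly 60–420 nm.
5. Confirm that the baked resist strips, and establish the solvent, soak time and agitation for liftoff.
6. Measure thickness within the pads, since wells may retain more liquid than a flat wafer. Adjust dilution or speed to approach 160 nm.
7. Profile the edges for rims, and count missing or bridged pads. If Nafion bridges the walls, deposit less before considering thinner resist.

This recipe rests on one laboratory's experience at millimetre scale and above. The minimum workable resist height is unknown, and thin resist is not proven to fail. Your 2 mm squares fall within that experience, so move to a full wafer once the coupon looks good.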